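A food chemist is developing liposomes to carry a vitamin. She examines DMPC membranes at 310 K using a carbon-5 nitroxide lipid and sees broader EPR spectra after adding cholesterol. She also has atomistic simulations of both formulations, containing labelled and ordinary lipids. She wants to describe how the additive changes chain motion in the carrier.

1. Does a slower label imply slower lipids?

No. In simulated fluid DPPC, cholesterol roughly doubles this label's correlation time, while the host gains order with little change in time.

2. Does higher order imply quicker relaxation?

Fixed-diffusion cone models say so, but slower diffusion can cancel the gain.

3. How should she check DMPC, given mixed evidence even for DPPC?

She should obtain unit axes u by crossing the host's two sn-2 carbon-5 C–H bonds, or the label's two N–C bonds. Fitting ⟨P2(u(0)·u(t))⟩ = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S² gives order S and, separately, time wτ1 + (1 − w)τ2.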